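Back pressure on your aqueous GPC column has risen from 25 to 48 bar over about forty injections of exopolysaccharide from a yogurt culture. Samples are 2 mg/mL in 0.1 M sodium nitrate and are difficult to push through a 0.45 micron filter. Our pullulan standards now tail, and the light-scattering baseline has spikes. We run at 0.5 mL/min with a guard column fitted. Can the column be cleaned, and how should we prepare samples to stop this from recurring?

The column can often be recovered. The likeliest cause is polysaccharide microgel and residual milk protein collecting on the guard and inlet frit, and hard filtration suggests that your samples are too concentrated or incompletely dissolved.

First, disconnect the detectors and measure pressure with no columns, the guard alone, and then both. If the guard accounts for the rise, replace it, which may also cure the tailing. High pressure without columns points to the inline filter or tubing.

If the main column is affected, run it to waste at 0.1 to 0.2 mL/min, reversed if its care sheet permits. Flush with water, then 0.5 M sodium nitrate overnight, water again, and 20% methanol, using at least three column volumes each. Check your model's solvent and pH limits first, and never use alkali on silica packing. Re-equilibrate in the normal direction and reconnect the detectors once shedding has settled. Spikes that persist with the column bypassed suggest a dirty flow cell or eluent.

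Compare plate count and asymmetry with the certificate, using its test probe. Pressure near 25 bar and symmetrical pullulan peaks mean you can carry on. Persistent tailing suggests a void or irreversible fouling, and the column probably needs replacing.

For future samples, remove protein with 10 to 12% trichloroacetic acid in the cold and centrifuge. Precipitate the supernatant with two to three volumes of cold ethanol, dialyze and freeze-dry. Protease digestion is a gentler alternative if acid damage is a concern. Dissolve at 0.5 mg/mL in eluent overnight with gentle rocking, avoiding sonication, which breaks chains. Centrifuge at 15,000 g for 20 minutes, pass through a 0.45 micron PES filter and inject 50 to 100 microliters. If filtration still takes force, dilute further.

Check carbohydrate recovery once across these last steps, since they can remove the largest chains. Add 0.02% sodium azide to the eluent, filter it at 0.1 micron, and change the guard when pressure rises by about 20%.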